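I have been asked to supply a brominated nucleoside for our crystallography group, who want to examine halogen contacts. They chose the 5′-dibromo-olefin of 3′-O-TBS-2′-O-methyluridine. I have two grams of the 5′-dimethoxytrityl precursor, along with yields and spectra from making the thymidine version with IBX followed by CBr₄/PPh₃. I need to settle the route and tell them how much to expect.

I should benzoylate N3 before removing the trityl, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. Then I can detritylate, oxidize and olefinate. Copying the thymidine route risks mostly unusable polar material, perhaps because uracil attacks the aldehyde. With TBDPS, the protected alcohol gives olefin in about half yield. Extending that to TBS is my inference, so I will run a pilot before promising anything, checking that the more acid-sensitive silyl group survives detritylation. I must also mention that their sample will carry a benzoyl.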